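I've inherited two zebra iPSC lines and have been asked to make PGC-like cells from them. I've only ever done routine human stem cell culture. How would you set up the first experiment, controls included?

I'd adapt the human two-step method, as I know of no established zebra protocol. First check mycoplasma, karyotype and whether reprogramming transgenes remain active, which can block differentiation.

Preinduce both lines on fibronectin in GMEM/15% KSR with 50 ng/ml Activin A and 3 µM CHIR for 12, 24 or 48 hours. Aggregate 3,000 cells per low-attachment U-bottom well in GMEM/KSR with BMP4 (200 ng/ml), SCF (100), EGF (50) and LIF (10). Include 10 µM Y-27632 in both steps.

Use starting cells, no-BMP4 aggregates and a proven human line as controls. On day 4, stain for SOX17, TFAP2C and OCT4 together, and run NANOS3 and PRDM1 qPCR with horse-based primers, since human surface antibodies may not cross-react.

If nothing appears, try the published horse or white rhinoceros conditions. The rhinoceros preinduction already contains BMP4, which may be enough for some lines, so there titrate aggregate BMP4 from 0 to 200 ng/ml and treat zero as a candidate condition, not a negative control.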